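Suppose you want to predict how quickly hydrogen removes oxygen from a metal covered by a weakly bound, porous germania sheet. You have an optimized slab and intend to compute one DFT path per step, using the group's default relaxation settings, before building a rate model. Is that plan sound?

It needs an extra comparison.

1. Compute the likely slow steps, bulkiest transition state, hydrogen entry and water escape with the sheet fully relaxed, as a baseline.
2. Repeat with all sheet atoms' x and y fixed at their unreacted values and z free. Under silica on ruthenium, this raises one barrier by roughly 0.7 eV, so germania needs checking.
3. Model both sets, because even large shifts may leave oxygen removal unchanged.
4. If your conclusion changes, compute and report both complete pathways. Otherwise, keep one and state the barrier spread.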